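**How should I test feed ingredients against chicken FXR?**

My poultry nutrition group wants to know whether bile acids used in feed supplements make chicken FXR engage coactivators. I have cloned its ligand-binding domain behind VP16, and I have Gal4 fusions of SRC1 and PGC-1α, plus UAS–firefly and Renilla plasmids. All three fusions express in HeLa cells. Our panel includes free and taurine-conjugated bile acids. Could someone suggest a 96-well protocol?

**Best answer:** Get an RXRα expression plasmid with no Gal4 or VP16 on it, and test whether your assay needs it before running the panel. Your constructs look sufficient because Gal4 brings the coactivator to the promoter. In HeLa, though, FXR without extra RXR can seem unable to recruit PGC-1α even with a powerful agonist, and milder bile acids can wrongly score as negative with SRC1. A shortage of endogenous partner is the likely, but unconfirmed, reason.

1. Transfect each well with 50 ng UAS–firefly, 5 ng VP16–FXR and 5 ng of one Gal4–coactivator. Include 1 ng Renilla plasmid unless your Gal4 backbone already expresses it.
2. For both coactivators, prepare versions lacking RXRα and containing about 5 ng. Try lower and higher amounts too, since that figure comes from transactivation assays. Make up differences in DNA with empty vector.
3. Wait 24 hours, then add vehicle, a strong agonist or a weak agonist. Obeticholic and chenodeoxycholic acids at 10 μM are sensible candidates, although potency can vary between species.
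4. Read both luciferases 24 hours later. For each mix, fold change = (firefly/Renilla with ligand) ÷ (firefly/Renilla with vehicle). Compare the vehicle ratios as well, because RXR may alter them.
5. Adopt the smallest RXR amount that gives clear induction on repeat runs, and use it for the entire panel.
6. Verify FXR dependence by swapping in empty VP16 while leaving RXR in place.

If the strong agonist does nothing, look at RXR before uptake. The two suggested controls need no added transporter, although your taurine conjugates may.

Describe positives as recruitment in the presence of RXR, which could touch the coactivator itself. This advice rests on a single cell line and only a couple of coactivator constructs. The chicken receptor may behave differently, and your wells without RXR will tell you whether it does.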